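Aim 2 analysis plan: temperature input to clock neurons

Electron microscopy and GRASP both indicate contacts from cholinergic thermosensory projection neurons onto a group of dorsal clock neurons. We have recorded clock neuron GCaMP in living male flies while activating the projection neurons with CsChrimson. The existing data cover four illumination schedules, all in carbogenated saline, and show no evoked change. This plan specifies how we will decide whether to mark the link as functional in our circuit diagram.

Saline recordings alone will not decide this, because inhibition can mask transmission under every schedule. We will reimage the dendrites during identical stimulation after 15 minutes in picrotoxin (150 µM, and also 300 µM) combined with 50 µM CGP54626, treating these doses as provisional. Retinal-free males will receive matching drugs to account for the spontaneous firing released.

Integrated ΔF/F, averaged per fly, will be compared by Mann-Whitney tests with Holm correction. Stimulus-locked responses absent in controls will be classified as functional but suppressed, and continued silence as undetermined. Drug-free results will accompany either classification.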